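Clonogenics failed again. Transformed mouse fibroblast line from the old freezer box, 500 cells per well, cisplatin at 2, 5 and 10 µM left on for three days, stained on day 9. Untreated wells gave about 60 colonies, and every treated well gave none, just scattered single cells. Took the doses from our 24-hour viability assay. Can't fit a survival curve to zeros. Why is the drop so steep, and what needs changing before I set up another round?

Your doses are most likely too high for a three-day exposure. A 24-hour viability assay scores cells as alive even if they will never divide again, so it greatly underestimates cisplatin's effect on colony formation. The scattered single cells fit that. With only 60 control colonies, you also can't measure survival much below 2%, so the whole curve probably lies under your lowest dose.

For the next round, I'd do this:

1. Keep the three-day exposure and try 0, 0.03, 0.1, 0.25, 0.5, 1 and 2 µM in triplicate, adding drug after overnight attachment.
2. Seed 500 to 1,000 cells for controls and low doses, and both 2,000 and 10,000 for the top three. Your 12% plating efficiency is workable.
3. Make fresh cisplatin in 0.9% saline, protected from light, and recheck the dilution arithmetic. Avoid DMSO, which inactivates it.
4. Count colonies of at least 50 cells on days 9 to 12, and divide colonies per cell seeded by the control value.

If you prefer micromolar doses, try 1 to 20 µM for one to two hours instead.

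If even 0.1 µM kills nearly everything, run a known repair-proficient line alongside. If both die, suspect the stock. If only yours does, check its identity, since an old freezer line could be a crosslink repair mutant.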